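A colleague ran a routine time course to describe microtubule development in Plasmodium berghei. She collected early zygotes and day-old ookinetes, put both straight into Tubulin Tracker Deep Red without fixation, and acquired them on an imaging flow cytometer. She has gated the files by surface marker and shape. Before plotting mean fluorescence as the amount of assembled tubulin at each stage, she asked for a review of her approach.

The ookinetes were intact when they met the dye. Unlike early zygotes, they generally admit very little, so her plot could suggest disassembly just when the array is complete.

She should repeat that sample with 2 minutes in 250 µg/mL lysophosphatidylcholine, washing before staining. Findings are sparse and vary among labs, so an untreated portion should test whether this really uncovers peripheral microtubules. Expecting only a subset to stain, she should state its size and compare patterns between stages. Even after treatment, brightness cannot measure assembled tubulin.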